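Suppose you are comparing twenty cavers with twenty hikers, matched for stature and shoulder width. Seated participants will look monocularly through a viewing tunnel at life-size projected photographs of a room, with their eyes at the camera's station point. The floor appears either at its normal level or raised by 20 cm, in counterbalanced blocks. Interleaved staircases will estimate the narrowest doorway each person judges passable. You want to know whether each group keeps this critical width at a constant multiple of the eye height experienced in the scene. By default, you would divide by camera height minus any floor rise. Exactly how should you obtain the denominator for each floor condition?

With the eye at the station point, the photograph reproduces the camera's visual angles, so camera height minus floor rise is the eye height that the perspective specifies. Sitting doesn't alter that geometry, and monocular viewing through a tunnel removes most competing information from the screen and real floor. Matching takes care of body size.

But my hypothesis concerns experienced eye height, which depends on where each person sees eye level relative to the depicted floor. Perceived eye level combines visual structure with gravitational and eye-position signals, and it needn't coincide with the photograph's horizon. Could that discrepancy be large enough to mislead me?

If the camera is at about 160 cm, raising the floor should reduce critical width by 12.5 percent. At a doorway distance of, say, four metres, one degree of error in eye level amounts to 7 cm. A fixed error of that size hardly affects constancy, since going from 167 to 147 cm is still a 12 percent drop. However, if the raised floor draws perceived eye level upward by one degree, experienced height falls by only 13 cm, or 8 percent. Someone keeping a perfectly constant ratio would then appear to show only two thirds of the predicted adjustment.

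Counterbalancing wouldn't remove a shift tied to the floor condition, and the width staircases can't distinguish it from a changed ratio. I'm only guessing that cavers weight visual and bodily cues differently from hikers, but such a difference could masquerade as the very group effect I'm looking for.

That makes the calculated denominator too risky. Within each floor block, under the same viewing conditions, I'll have each participant set a marker on the doorway wall to apparent eye level several times, starting alternately above and below. My denominator will be that person's mean setting above that condition's depicted floor, in the same scene units as doorway width.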